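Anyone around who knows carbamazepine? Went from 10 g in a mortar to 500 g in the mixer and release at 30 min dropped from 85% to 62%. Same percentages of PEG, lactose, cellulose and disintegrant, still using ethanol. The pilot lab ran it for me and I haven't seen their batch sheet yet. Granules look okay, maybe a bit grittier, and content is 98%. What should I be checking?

My best bet is that the mixer made denser, coarser granules, which fits the grittiness. A mixer works the mass much harder than a pestle, so the same percentage of ethanol can overgranulate it. The fix is less liquid and shorter wet massing, followed by the same screen you used originally.

Next is a change in the drug's solid form. A larger batch stays wet longer, so carbamazepine dissolved in the ethanol can regrow as coarser crystals, and water in the solvent can produce the slower dissolving dihydrate. Use absolute ethanol and dry promptly in thin layers at about 40 °C, below the melting range of PEG 4000 or 6000. Third, your mortar may have been grinding the drug and rubbing it into the PEG. In that case, mill the drug and premix those two first.

For the quickest check, sieve both batches and run dissolution on the same cut, say 180 to 355 µm, plus a gently crushed pilot sample. If matching cuts agree, it's granule size. If only crushing restores release, it's density. If neither helps, run XRD on both batches and the starting drug, looking for dihydrate peaks near 8.9 and 12.3 degrees two theta with copper radiation, and compare crystal sizes under a microscope. Don't oven dry those samples, as you could erase the evidence. If you're testing tablets, compare hardness and disintegration too.

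Ask for the batch sheet now, particularly the ethanol grade and actual amount, addition order, mixing speed and time, wet holding time, drying temperature and screen size. Check that they used your drug lot and added the disintegrant and cellulose at the same stages as you did. Drying dissolved drug with microcrystalline cellulose slows release in some formulations, possibly by forming a matrix, but speeds it in others. If that step differed, compare mortar batches with cellulose added before and after drying, on the same sieve cut, alongside a dry blend.

For the next run, start with about 20% less ethanol, mass for a minute or so, and keep half the disintegrant outside the granules. Pull samples at several massing times to find the endpoint in one batch. If crushing worked, remilling may rescue the present one.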